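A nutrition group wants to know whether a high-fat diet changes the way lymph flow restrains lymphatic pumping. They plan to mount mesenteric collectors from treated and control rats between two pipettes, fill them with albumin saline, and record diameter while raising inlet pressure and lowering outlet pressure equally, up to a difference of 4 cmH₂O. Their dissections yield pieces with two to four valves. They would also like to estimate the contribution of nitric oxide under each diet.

The endothelium senses wall shear, whereas the apparatus sets only a pressure difference. Flow is Q = ΔP/(Rp + Rv), where Rp and Rv are pipette and vessel resistance. For viscosity μ and internal diameter D, shear is τ = 32μQ/(πD³). Substitution gives τ = 32μΔP/[πD³(Rp + Rv)].

Since Rv grows with length, longer pieces experience less shear. This probably explains why healthy three- or four-valve segments seldom respond at 4 cmH₂O while most two-valve segments do. Pooling lengths could therefore mimic or hide a dietary effect.

It follows that both groups should use two-valve pieces and the same resistance-matched pipettes. Where length is essential, supply nitric oxide synthase with substrate instead: 1 mM luminal L-arginine makes most long segments respond, although the response must be described as enhanced.

That substrate competes with L-NAME, so inhibition surviving both cannot establish independence from nitric oxide. Estimate its contribution in separate, arginine-free two-valve pieces, before and after 100 µM bath L-NAME for 20–30 minutes.

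The shear explanation is inferred from sparse evidence, so first compare both lengths in control rats.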